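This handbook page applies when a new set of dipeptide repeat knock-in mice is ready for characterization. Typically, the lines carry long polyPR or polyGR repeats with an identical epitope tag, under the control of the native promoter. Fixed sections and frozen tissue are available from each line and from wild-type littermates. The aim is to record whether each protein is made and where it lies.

Confirm polyPR expression in extracts before interpreting sections.

1. Compare transcripts by quantitative RT-PCR from an upstream exon junction to the tag, because every line shares that sequence.
2. Run a sandwich immunoassay on tissue lysed with 2% SDS, against wild type, because denatured extracts can reveal polyPR that staining misses.
3. Pilot tag and repeat stains, since evidence here is limited. Both need accessible epitope and can fail together while polyGR stains well.
4. Record positive lysate with negative sections as expression with unknown localization, because blank images cannot establish absence.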